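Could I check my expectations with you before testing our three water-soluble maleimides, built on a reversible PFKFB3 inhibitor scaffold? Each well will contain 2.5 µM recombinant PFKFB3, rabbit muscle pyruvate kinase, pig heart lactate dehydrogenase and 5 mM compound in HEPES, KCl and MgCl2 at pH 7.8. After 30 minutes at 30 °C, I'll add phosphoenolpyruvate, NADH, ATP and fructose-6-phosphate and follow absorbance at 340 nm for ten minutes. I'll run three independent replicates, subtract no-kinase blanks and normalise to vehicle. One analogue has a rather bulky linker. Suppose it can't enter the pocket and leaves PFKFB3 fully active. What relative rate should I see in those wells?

NADH consumption reports PFKFB3 activity only while pyruvate kinase and lactate dehydrogenase keep pace. Here both spend 30 minutes with 5 mM maleimide at pH 7.8, without protective substrates. Both have cysteines whose alkylation destroys activity, and the compound vastly exceeds the protein thiols. Exclusion from the PFKFB3 pocket does not remove that reactivity.

Spare coupling capacity could absorb modest damage, and bulk or maleimide hydrolysis could slow the attack. However, even an illustrative rate constant of 1 per molar per second, far below that of an exposed thiol, gives roughly 13 half-lives of inactivation. Substantial loss is therefore likely. No-kinase blanks cannot correct it, because they generate almost no ADP, while the vehicle wells retain intact coupling enzymes.

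The relative rate will probably fall well below 100%, possibly near the blank, despite fully active PFKFB3. The exact value depends on surviving coupling activity, and all three compounds could falsely appear inhibitory. Adding ADP to compound-treated wells without PFKFB3 would test this. To restore the expected 100%, PFKFB3 should be preincubated alone with compound, and excess maleimide quenched with roughly 10 mM DTT before fresh coupling enzymes are added, with vehicle treated identically.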